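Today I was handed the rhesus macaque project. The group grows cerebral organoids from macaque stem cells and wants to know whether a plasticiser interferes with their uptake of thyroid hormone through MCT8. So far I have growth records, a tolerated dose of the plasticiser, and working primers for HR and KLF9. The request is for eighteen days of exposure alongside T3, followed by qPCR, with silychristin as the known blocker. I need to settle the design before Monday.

My first instinct is to look for lower HR and KLF9, but that could make me discard a real blocker. In human brain organoids, prolonged silychristin with T3 can push these transcripts above T3 alone. Inhibiting deiodinases with iopanoic acid can do the same. I therefore need to measure how much hormone leaves the medium.

First, I will set up vehicle, 20 nM T3 alone, and T3 with each of 100 µM silychristin, 30 µM iopanoic acid and the plasticiser. I also need T3 wells without organoids, to account for losses unrelated to tissue. Compounds go in 24 hours before the hormone and stay throughout.

Second, I will keep eight organoids in 4 mL and collect medium exactly 48 hours after the last complete change. I will request LC-MS/MS for T3, 3,3′-T2 and 3′-T1.

Third comes the number that decides the matter: depletion = 1 − (T3 with organoids / T3 without organoids). Inhibition should reduce it, and I will accept only runs in which the positive control clearly does so. Lost tissue would also reduce it, so I must check size and apoptosis.

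Fourth, I will calculate T2 / (T2 + T1), since T2 is both made and consumed and could mislead me alone. Less depletion with an unchanged share would suggest a transport block. A share approaching one would point to deiodinases.

Fifth, I will compare summed metabolites with the T3 lost, in moles, remembering that recovery can be incomplete.

Last, I will run qPCR as supporting evidence and count SOX2-positive nuclei to see whether the compounds soften any T3-driven fall in their fraction. Bulk SOX2 RNA could miss that.

The evidence behind this is narrow, involves high doses and leaves off-target effects open. I cannot assume it carries over to macaques, so pilot batches with both reference inhibitors must establish my directions and cutoffs.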